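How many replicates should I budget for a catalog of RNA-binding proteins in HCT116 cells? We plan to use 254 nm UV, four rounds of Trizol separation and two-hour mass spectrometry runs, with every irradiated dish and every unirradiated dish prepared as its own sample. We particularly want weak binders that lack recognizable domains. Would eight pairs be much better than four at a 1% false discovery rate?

Before counting replicates, look at what the difference between your samples contains. You're attributing all of it to one process. If a second process contributes, repetition just gives a more precise overestimate. Microbiologists face this when they infer polysaccharide from Congo red lost from a culture: gentamicin in the medium can precipitate the dye too, however many tubes they run.

Your second process is carryover of uncrosslinked protein, which increases when UV-crosslinked complexes are present. A separately prepared control therefore shows too little background. Eight pairs would make that bias more significant, particularly among the weak candidates you care about, and nonbinders would enter your catalog.

Spend the money on SILAC first. In each replicate, mix equal amounts of irradiated (CL) and unirradiated (nCL) cells before extraction, and use a pooled pilot to choose the replicate number. Rank proteins by abundance and by their bound-to-free ratio, (CL − nCL)/(2 × nCL), distrusting values below 1 even when significant. Budget also for immunoblots of equal aliquots with and without RNase, taken before proteolysis. List a candidate as a binder only once RNase strengthens its normal-mass band.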